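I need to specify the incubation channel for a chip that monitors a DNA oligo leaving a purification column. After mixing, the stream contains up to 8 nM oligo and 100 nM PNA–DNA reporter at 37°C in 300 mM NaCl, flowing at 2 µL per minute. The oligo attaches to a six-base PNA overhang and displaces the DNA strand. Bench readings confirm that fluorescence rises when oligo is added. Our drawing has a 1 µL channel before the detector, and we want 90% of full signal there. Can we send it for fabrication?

Hold the drawing, because the channel is probably far too small. It provides 30 seconds, which would suit an all-DNA reaction at 10⁶ M⁻¹s⁻¹. PNA's tight binding does not make yours equally fast. The incoming DNA has to break strong PNA–DNA pairs, which probably explains why these reactions run tenfold or more below that figure.

First, redesign the reporter with a ten-base toehold. With PNA there is no plateau at six bases, and stopping there could cost around another tenfold. Avoid self-complementary or purine-rich sequences. Recover length by shortening the duplex a little if it remains stable, and use natural D-DNA for the outgoing strand unless nucleases are a concern.

Second, estimate the residence time from t90 ≈ 2.3/(kR), where R is the reporter concentration after mixing. Even at ten bases, k = 10⁵ M⁻¹s⁻¹ is optimistic. It gives about four minutes, while a more cautious 3 × 10⁴ gives about 13. Your present channel would deliver only around a tenth to a quarter of full signal with the improved reporter.

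Third, multiply time by flow rate. You need about 8 to 26 µL, so provisionally allow 30 µL. Slower flow would reduce that volume. More reporter would too, at the price of higher background.

Fourth, measure the rate before committing, since these estimates rest on a narrow set of sequences and your labels may matter. Follow pure oligo every 15 seconds for at least an hour in the working buffer. Fit F(t) = F₀ + A[1 − exp(−k_obs·t)], and calculate k = k_obs/R. Confirm that doubling R doubles k_obs, and check the endpoint against an independently prepared, fully displaced standard.

Finally, set the volume to at least the flow rate multiplied by 2.3/k_obs, using the value at 100 nM. On the finished chip, stop the flow briefly. A large further rise means the channel needs more residence time.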